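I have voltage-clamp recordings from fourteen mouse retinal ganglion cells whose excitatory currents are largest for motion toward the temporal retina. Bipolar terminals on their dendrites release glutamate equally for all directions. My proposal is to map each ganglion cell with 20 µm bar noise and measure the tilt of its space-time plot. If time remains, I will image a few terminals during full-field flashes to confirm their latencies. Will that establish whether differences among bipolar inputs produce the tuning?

It will test only for a kinetic gradient. Terminals with matching flash responses can still differ in field size, orientation or surround. A wider field, for instance, meets a moving bar earlier and responds longer, so graded widths can align responses in one direction. Such spatial differences can be nearly as effective as kinetic ones while leaving the pooled map untilted, even under voltage clamp. That expectation comes from simulations, and its prevalence in retina is unknown.

Build the proposal around terminal imaging instead. Play your noise at several orientations until split-half maps agree, keeping neighboring terminals separate because merging inflates width. For each terminal, read kinetics at the central bar, half-maximum width at the response peak, and surround properties from the flanks. Compare orientations to obtain the long axis.

Fit each property against position along the preferred axis, with cells nested within mice. Then check whether the summed fitted fields predict withheld moving-bar currents at several speeds. Give every terminal the same width and measure the tuning lost, repeating for orientation, surround and kinetics. This tests excitation without excluding an inhibitory contribution to spiking.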